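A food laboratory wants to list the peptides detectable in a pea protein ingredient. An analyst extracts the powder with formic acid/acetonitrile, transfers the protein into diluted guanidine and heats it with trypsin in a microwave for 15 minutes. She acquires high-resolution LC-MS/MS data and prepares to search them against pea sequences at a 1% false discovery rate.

**What would a hasty search get wrong?** Allowing two missed cleavages, it could overlook most peptides, since rapid digestion leaves long products that never get scored.

**How can she see them?** She should plot all fragmented precursors, including unassigned ones, as M = z × (m/z − 1.0073). Abundant masses above 3,000 Da suggest incomplete digestion.

**What should she set?** She should allow five missed cleavages and 6,000 Da, with matching length and charge ranges. Yield may double or better, but this is unverified for peas, so she should sweep from two upward at constant FDR and choose where the plateau begins.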